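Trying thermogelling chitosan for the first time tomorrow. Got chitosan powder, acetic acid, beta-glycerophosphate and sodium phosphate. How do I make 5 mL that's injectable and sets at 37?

Use beta-glycerophosphate and skip the sodium phosphate, which precipitates chitosan more readily. Ideally, choose medium molecular weight chitosan, around 90% deacetylated.

1. Tonight, stir 100 mg chitosan into 4 mL of 0.1 M acetic acid and leave it stirring at room temperature.
2. Tomorrow, dissolve 560 mg disodium beta-glycerophosphate pentahydrate in water to make 1 mL.
3. Chill both on ice for 15 minutes.
4. Add the glycerophosphate dropwise, stirring well on ice to prevent clumps. Aim for pH 7.0 to 7.2.
5. Test 0.5 mL at 37 °C, expecting it to hold when inverted after roughly 5 to 15 minutes. Keep the rest cold and inject within an hour.

If it stays liquid, check the pH and add more glycerophosphate. If it sets while cold, use less next time.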